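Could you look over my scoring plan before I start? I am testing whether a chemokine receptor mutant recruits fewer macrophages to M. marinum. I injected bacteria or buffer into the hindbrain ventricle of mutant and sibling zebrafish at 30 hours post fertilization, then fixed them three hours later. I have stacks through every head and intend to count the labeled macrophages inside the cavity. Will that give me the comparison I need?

Yes, count inside the cavity. Interior counts fall short in ears injected at 4 days post fertilization, when macrophages tend to gather around the otic vesicle and fewer enter. You injected the hindbrain ventricle at 30 hours, where a cavity count after three hours works, so you need no surrounding band.

Hide the group labels, identify the ventricle using the same landmarks throughout, and score each macrophage within it once. Subtract the buffer mean from the infected mean for each genotype, then compare those differences between mutants and siblings.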